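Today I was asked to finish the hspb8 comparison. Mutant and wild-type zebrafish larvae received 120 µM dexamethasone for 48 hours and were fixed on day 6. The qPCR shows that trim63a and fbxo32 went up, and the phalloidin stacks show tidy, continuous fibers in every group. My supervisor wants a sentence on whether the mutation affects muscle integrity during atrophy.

Writing "no effect" would mistake untested muscle for sound muscle. Larvae mostly rest, so fragile fibers may stay attached in both genotypes. I will repeat the treatment and finish with one hour at 39 °C to get the fish swimming, withholding tricaine until that hour ends and fixing immediately afterward. Vehicle and unheated groups will run alongside. The conditions are only lightly validated, so I will first check that treated wild types tear mildly, vehicle fish stay nearly intact, and both genotypes swim alike. Blinded counts can then show whether mutants are more susceptible under heat.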